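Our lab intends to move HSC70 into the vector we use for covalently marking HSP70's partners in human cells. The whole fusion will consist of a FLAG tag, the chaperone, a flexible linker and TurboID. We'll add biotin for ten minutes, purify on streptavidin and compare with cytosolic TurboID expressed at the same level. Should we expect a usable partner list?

Bystander labelling is what most readers will raise, and your expression-matched control is the right provision for it.

Swapping paralogs under a shared tag can go wrong when the tag is also a cue for destruction, because one fusion may be cleared while the other survives. In ubiquitin-based traps, HSC70 can lose practically every hit in a design that suits HSP70, probably through chains built on the fused ubiquitin's lysine 48. Those traps need the K48R mutant.

Your parts list contains no ubiquitin, however, so that starting point for chains doesn't exist. TurboID simply puts biotin on nearby proteins. Make the swap as planned, and expect an ordinary proximity list, with known co-chaperones among the clients and other neighbours.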